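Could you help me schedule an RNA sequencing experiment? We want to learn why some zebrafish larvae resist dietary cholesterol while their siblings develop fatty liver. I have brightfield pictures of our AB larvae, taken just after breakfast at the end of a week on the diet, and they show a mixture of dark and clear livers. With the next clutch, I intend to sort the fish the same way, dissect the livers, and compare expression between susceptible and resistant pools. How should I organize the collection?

Sort after two days without food. A clear liver just after breakfast is poor evidence of resistance, because up to about a third of responders can look clear then. Your resistant pool could consist largely of susceptible fish. Waiting only one day helps little, and extra cholesterol will not solve the problem.

1. From day 5 or 6 after fertilization, feed 4% cholesterol by weight twice daily. Prepare food for sibling controls identically, omitting the cholesterol.
2. Serve the final meal at 08:00 on day 13. At 10:00, transfer both groups into clean water containing no food.
3. Withhold all meals on day 14 and the morning of day 15. This step matters most, so tell everyone who feeds the fish.
4. At 10:00 on day 15, anesthetize the larvae and photograph them in transmitted light with constant illumination, exposure and white balance.
5. Classify each liver by eye, then divide its mean gray value by that of neighboring muscle. Darker livers give smaller ratios.
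6. Make sure the controls are still clear, as prolonged starvation can produce steatosis. Stain a spare subset with Oil Red O to confirm lipid.

Before paying for sequencing, try this schedule with some larvae from each diet in individual wells, imaging at 0, 24 and 48 hours. The evidence for the timing is modest and strains differ, so adopt the interval that best distinguishes your diets. Going past 48 hours has no established advantage.

Expect very few clear livers to remain in the cholesterol group. You may have no resistant pool at all, in which case comparing the two diets would make more sense. Fasting also changes gene expression, so collect every pool after the same interval and describe the phenotype as fasting-associated steatosis, with the hours stated. Darkness alone will not identify the lipid or establish inflammation or fibrosis.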